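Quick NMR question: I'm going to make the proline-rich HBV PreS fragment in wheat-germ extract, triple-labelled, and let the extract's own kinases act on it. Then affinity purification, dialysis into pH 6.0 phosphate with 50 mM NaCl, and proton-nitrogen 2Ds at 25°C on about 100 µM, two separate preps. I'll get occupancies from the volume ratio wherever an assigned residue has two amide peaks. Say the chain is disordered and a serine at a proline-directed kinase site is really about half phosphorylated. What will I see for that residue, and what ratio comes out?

I start with two covalently different populations, so the serine should give separate signals. Phosphorylation usually moves its amide proton downfield by roughly a few tenths of a ppm, which is easily resolved in a disordered chain unless another peak overlaps.

A proline-directed site has a proline immediately after the serine, though, and that bond isomerises slowly enough to split each form again. Could I confuse the two kinds of splitting? I would expect roughly 5 to 15% cis, so a half-phosphorylated site would divide approximately 45:45:5:5. Isomerisation would need to approach 50% cis to mimic the main pair, which is unlikely for a disordered Ser-Pro bond. Ignoring the minor peaks only biases occupancy if the cis fractions differ. Even with 10% in one form and 20% in the other, I get 40/85, or 47%, instead of 50%. The confusion matters more for a residue with one strong and one weak peak, which I would not call lightly phosphorylated on that evidence alone.

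I also wonder whether both forms give equal volume per molecule. The phosphate can alter local motion and amide exchange, but at pH 6.0 and 25°C exchange is fairly slow, and both forms should have narrow lines. With an adequate recycle delay, I would roughly expect an error of several percentage points, whereas reading 50% as 33% would take a twofold difference in response.

So I expect two main peaks of similar volume, one at the unmodified position and one downfield for phosphoserine, each possibly with a faint cis companion. The ratio should be about 1:1, giving an occupancy near 0.5 as phosphorylated volume over the total. I would include the cis peaks where they can be assigned, and confirm the phosphoserine through its downfield Cβ shift or its disappearance after phosphatase treatment.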